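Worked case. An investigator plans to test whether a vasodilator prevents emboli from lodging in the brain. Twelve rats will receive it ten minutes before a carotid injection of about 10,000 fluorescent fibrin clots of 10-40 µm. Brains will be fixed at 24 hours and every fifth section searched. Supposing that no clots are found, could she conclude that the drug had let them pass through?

The claim concerns the first minutes, but the observation comes a day later. Whenever natural removal runs between an event and its measurement, "never happened" and "happened and was erased" can look alike. Stem cell screens lose potent differentiation factors in this way, because the cells that respond early are dying or being outgrown by a late harvest.

Here lodging is the early event, and the rat's own clearance can erase it. The error favours the drug, which would get credit for an empty brain that an untreated rat might also have. A failed injection would look the same.

She could not draw the conclusion. Small fibrin clots can lodge in rat brain and yet be undetectable in vessels and parenchyma at 24 hours, though the evidence is limited. Their persistence for days in mice is no guide. She should compare drug and vehicle groups immediately after injection and at one hour, with vehicle brains confirming that clots arrive and their label survives processing. She should also co-inject a low, known dose of differently coloured polystyrene beads to verify delivery, choosing ones large enough to lodge even in dilated vessels.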